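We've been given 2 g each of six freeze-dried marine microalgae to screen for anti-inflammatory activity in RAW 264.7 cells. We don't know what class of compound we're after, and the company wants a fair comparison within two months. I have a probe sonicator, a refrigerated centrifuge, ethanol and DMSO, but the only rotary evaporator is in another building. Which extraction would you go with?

I'd use 80% ethanol with sonication for all six. It recovers a broad range of pigments, polar lipids and phenolics while leaving most protein and polysaccharide behind.

Extract three separate 200 mg portions per species, each in 4 mL. Sonicate on ice for two minutes of total on-time at about 30% amplitude in ten-second pulses, then spin at 4,000 g or more for ten minutes at 4 °C. Repeat on the pellet and pool. Include a blank without algae.

Dried algae can carry washable material, possibly growth-medium salts, that harms cells and skews comparisons. How much reaches an ethanol extract is uncertain, so gently wash an extra 100 mg of each twice in 1 mL of isotonic medium, then extract the pellet alongside. If washing improves tolerance, compare all six washed. Test the washes too, as they may contain actives.

Dry in weighed vials under nitrogen, or take everything to the rotary evaporator for one session below 40 °C. Record yields, redissolve in DMSO at 50 mg/mL, spin out undissolved salt and freeze aliquots. If drying is impractical, dilute the extracts directly, keeping ethanol at or below 0.5%, and compare by biomass equivalents.

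Test about 3 to 100 µg/mL against LPS-induced nitrite, with 0.2% DMSO throughout. Run viability alongside, since dying cells also make less nitric oxide, and include cell-free wells because pigments interfere with the Griess reading.

This leaves 1.3 g each for follow-up. Add a water extraction, with the same washing check, if ethanol gives no hits or you have polysaccharide producers such as Porphyridium, but test it without LPS too, as bacterial endotoxin can activate the cells.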